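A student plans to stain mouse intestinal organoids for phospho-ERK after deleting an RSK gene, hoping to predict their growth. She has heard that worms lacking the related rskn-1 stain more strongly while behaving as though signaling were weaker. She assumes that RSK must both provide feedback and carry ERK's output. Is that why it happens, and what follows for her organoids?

Staining reports phosphorylation, which can diverge from output.

What happens in worms? Losing rskn-1 brightens the gonad loop, yet suppresses Ras-driven small oocytes at 25 °C and enlarges weak mpk-1 oocytes at 20 °C.

Is her explanation right? It is plausible, although a parallel growth pathway also fits. Proposed mechanisms are shaky guides, as the contradictory lip-1 findings illustrate.

What should she do? Organoids need not match worms, so she should score staining regionally, test the deletion in activated Ras and weakened ERK backgrounds, and predict growth from those interactions.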